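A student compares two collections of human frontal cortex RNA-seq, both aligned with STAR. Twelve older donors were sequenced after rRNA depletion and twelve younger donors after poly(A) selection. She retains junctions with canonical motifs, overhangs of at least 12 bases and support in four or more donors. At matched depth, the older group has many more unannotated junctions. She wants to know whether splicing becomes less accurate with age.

**Question 1. Why do her filters fail to establish extra splicing?**

Polymorphism, editing or sequencing error can make an unspliced repeat read score better when split between neighboring copies. The invented intron can have a canonical motif and long overhangs, and it reappears in other donors. Depleted libraries retain more repeat-rich intronic RNA, so in brain the affected share of spliced alignments is roughly five to eight times larger.

**Question 2. What should she do before counting?**

She should run EASTR on each sample or reproduce its steps:

1. Extract a 100-base window centered on each splice site.
2. Align the pair in minimap2 with k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch 4, gap opening 12/32 and extension 2/1. Keep junctions with no alignment.
3. Take the central 30 bases of each aligned segment, and make a hybrid of the 15 exonic bases on either side of the junction. Count end-to-end genomic hits for all three with Bowtie2.
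4. If similarity extends at least seven bases on both sides of both sites, with starts offset by under 14 bases, flag the junction when both segments map repeatedly or the hybrid maps contiguously.
5. Among the others, keep likely duplicated exons, with offsets of at least 43 bases and no hybrid hit. Flag the remainder only if both segments have about ten or more hits.
6. Remove alignments supporting flagged junctions, and screen any guide annotation.

**Question 3. What can she then conclude?**

She should report each group's flagged fraction and recount distinct junctions, since alignment percentages do not reveal how many junctions are false. Only the remaining excess invites a biological explanation, and age is still confounded with preparation. Flags indicate probable artifacts with little experimental confirmation, so she should check that they are mostly unannotated and score poorly in SpliceAI.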